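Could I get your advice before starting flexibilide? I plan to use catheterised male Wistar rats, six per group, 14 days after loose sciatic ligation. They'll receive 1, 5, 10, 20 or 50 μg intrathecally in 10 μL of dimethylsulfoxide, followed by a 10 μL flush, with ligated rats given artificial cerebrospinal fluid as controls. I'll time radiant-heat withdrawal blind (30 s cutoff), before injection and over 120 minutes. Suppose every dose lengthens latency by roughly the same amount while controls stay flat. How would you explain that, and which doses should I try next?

Withdrawal latency measures the time needed for heat to activate sensory fibres, pass through the spinal cord and produce a movement. Anything that impairs conduction or motor output lengthens it, whether or not it relieves neuropathic pain. Every treated rat here receives two things that the controls lack: flexibilide and 10 μL of undiluted dimethylsulfoxide.

That is about 11 mg of solvent, over 200 times the mass of the highest drug dose. A rat has only a few hundred microlitres of cerebrospinal fluid, and the bolus initially mixes with a small part of it. Even after the flush, nearby roots could plausibly encounter tens of percent DMSO, enough to depress nerve conduction and injure tissue. If flexibilide were entirely inactive, all five groups could therefore show the same increase while the artificial cerebrospinal fluid controls stayed flat, exactly as supposed.

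The alternative is a ceiling, either because 1 μg already gives the maximal drug effect or because latencies reach 30 s. The raw values would reveal a cutoff problem. Pharmacological saturation is possible, but identical responses across a fiftyfold range are more simply explained by the ingredient whose dose never changed.

The likeliest reading is thus a DMSO effect, with any flexibilide activity unresolved, and moving straight to lower doses in the same solvent would probably reproduce the plateau. The formulation should be changed before starting, ideally to about 2% DMSO or less in artificial cerebrospinal fluid, with an identical vehicle and flush for controls. Solubility needs checking, because 50 μg in 10 μL is 5 mg/mL and may require a carrier such as cyclodextrin, also matched in controls. Doses of 1, 3, 10 and 30 μg, plus 50 μg if soluble, can then be tested alongside opposite-paw latency and motor function. Doses of 0.1 and 0.3 μg become worthwhile only if 1 μg still gives a maximal effect over matched vehicle.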